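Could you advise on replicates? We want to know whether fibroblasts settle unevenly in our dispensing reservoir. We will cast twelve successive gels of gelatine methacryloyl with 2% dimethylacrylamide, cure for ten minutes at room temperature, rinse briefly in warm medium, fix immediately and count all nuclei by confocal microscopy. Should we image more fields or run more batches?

Your cells will sit in a material that solidifies before its toxic ingredient is used up, so exposure outlasts setting. Leftover dimethylacrylamide is especially harmful when warm, and this routine could spoil a measurement of survival or growth. To mislead you, though, it would have to change what you count. A freshly killed cell still leaves its nucleus trapped in the gel, and immediate fixation allows no time for division or decay. Your totals will reflect how many cells were dispensed.

Keep the bench cure and warm rinse, and put the effort into batches, since each reservoir filling is one independent test of settling. Start with four fillings, image the same volume through the full depth of every gel, and compare the slopes of count against casting order.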